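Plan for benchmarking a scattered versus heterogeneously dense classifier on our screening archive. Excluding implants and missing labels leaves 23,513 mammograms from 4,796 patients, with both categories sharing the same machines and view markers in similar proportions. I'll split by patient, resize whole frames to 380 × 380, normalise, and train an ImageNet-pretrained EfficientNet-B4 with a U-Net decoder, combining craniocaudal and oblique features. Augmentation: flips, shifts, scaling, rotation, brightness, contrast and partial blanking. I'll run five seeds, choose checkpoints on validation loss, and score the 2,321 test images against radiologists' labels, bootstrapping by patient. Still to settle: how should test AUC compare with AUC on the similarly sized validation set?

Validation and test sets come from the same archive, and splitting by patient keeps each woman's images together, so both measure performance on unseen patients from one population. Choosing checkpoints on validation loss makes the validation score slightly optimistic, but the effect should be small with about 2,300 images.

Whole frames could let the network use markers or background, but those would have to predict the label to be useful. Machines and markers are balanced between categories, while fibroglandular tissue is a large, obvious feature that survives resizing. Any remaining cue would also be shared by validation and test sets, so it would not open a gap between them.

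That leaves sampling noise. With about 470 patients per set, differences of roughly 0.01 to 0.02 in either direction would be ordinary. The patient bootstrap will quantify this, and the five seeds will show training variability. Test AUC should be about the same as validation AUC, perhaps marginally lower.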